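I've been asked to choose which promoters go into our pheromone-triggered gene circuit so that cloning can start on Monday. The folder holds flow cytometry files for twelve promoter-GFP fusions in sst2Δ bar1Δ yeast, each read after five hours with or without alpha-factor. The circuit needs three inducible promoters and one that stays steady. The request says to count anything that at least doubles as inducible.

That cutoff could fill the circuit with unregulated parts. In sensitized yeast, pheromone can raise reporter protein per cell about three- to fourfold whatever the promoter. A doubling could even conceal repression, and so could the flat response I would have picked as steady.

Before choosing, I need PGK1 and TDH3 promoters driving the same GFP at the same locus in this background. I'll treat them and a reporter-free strain alongside the candidates, with gates that retain shmoos.

For each sample, I'll subtract treatment-matched autofluorescence to get F, then divide by linear side scatter, a proxy for size and shape. My corrected fold change is F/SSC in treated cells divided by F/SSC in untreated cells. Both constitutive controls should land near one. Otherwise, scatter hasn't captured the general increase. I'll also divide each candidate's raw fold change by the controls' raw fold change, carrying replicate uncertainty from both.

Candidates clearly above one go on the inducible shortlist, pending mRNA confirmation. The steady part should come from those near one. I'll send raw and corrected values together.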